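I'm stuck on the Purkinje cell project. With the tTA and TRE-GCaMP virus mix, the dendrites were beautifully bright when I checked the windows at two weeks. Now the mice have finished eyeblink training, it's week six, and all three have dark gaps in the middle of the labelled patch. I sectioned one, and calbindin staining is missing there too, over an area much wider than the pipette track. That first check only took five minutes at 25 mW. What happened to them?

Most likely, GCaMP overexpression killed the Purkinje cells. The tTA/TRE system amplifies strongly, so cells that look beautiful at two weeks can start dying around three, first where the viral dose was highest. Missing calbindin supports this, and your brief imaging is very unlikely to be responsible.

For the next round:

1. Dilute the tTA virus. Pilot 1:10, 1:30 and 1:100 of your current dose with TRE-GCaMP unchanged, injecting 100 to 200 nl slowly. Choose the lowest usable dose that stays healthy through week six. Track the same cells every few days, since moderate brightness doesn't guarantee survival.
2. Shorten the expression time. Fit headplates and habituate before injecting, then finish a few days before damage appears in your pilot. Or, if your design allows, suppress expression with doxycycline until about two weeks before imaging.
3. Try intraperitoneal mannitol (15%, 30 ml/kg, 15 minutes before the virus). It may roughly double the usable period, possibly by spreading the virus, but check that with your construct.
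4. If cells still die, switch to Pcp2-Cre mice with a dilute Cre-dependent GCaMP virus or a reporter cross.

To confirm, stain spare sections with DAPI or Nissl and Iba1. Missing Purkinje somata over a preserved granule layer, with swollen dendrites or GCaMP-filled nuclei at the border, fit overexpression. Damage across all layers points instead to a contaminated prep or surgical injury, so compare a fresh batch with a vehicle injection.

Section the other two mice before using their behavioural data, since Purkinje cell loss in the eyeblink region can itself alter learning.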